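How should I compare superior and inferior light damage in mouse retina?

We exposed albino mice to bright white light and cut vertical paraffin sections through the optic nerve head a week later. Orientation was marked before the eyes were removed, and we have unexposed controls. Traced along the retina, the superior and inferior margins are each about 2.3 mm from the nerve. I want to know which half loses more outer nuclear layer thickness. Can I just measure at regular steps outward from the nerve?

Best answer: Measuring outward from the nerve is the standard approach, and its weakness is that it treats the nerve as the center of the retina. That fails in adult zebrafish, for example, where the nerve lies ventrally. A central band of damage can then be dorsal to the nerve while lying mostly in the ventral half, so the halves have to be defined at the midpoint of the retinal arc.

Your tracing gives about 2.3 mm on each side. The nerve already marks the midpoint in your sections, so go ahead.

Measure outer nuclear layer thickness at equal steps, such as every 250 µm along the curve, in both directions. Keep each measurement perpendicular to the layer, and skip folds. Calculate fractional loss at each position as 1 − (exposed thickness / mean control thickness at that position). Plot loss against distance from the nerve, average it for each side, and compare superior with inferior as paired values, with one pair per mouse. You can fairly call those sides halves.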